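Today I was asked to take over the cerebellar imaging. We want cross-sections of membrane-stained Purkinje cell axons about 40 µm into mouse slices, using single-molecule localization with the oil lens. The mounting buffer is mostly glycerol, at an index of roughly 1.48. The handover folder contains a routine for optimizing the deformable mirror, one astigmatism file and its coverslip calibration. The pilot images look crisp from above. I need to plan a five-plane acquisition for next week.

Crisp top views do not tell me whether z is encoded. Over 40 µm, even this small mismatch with oil leaves higher-order spherical aberration after correction. With that single file, I should expect rounder spots and squashed planes that may not join. A fresh calibration at depth would only describe the weaker slope, leaving me with poor precision.

So I need stronger astigmatism, and I must calculate how much for our optics. I will simulate the point spread function at depths spanning the stack, refocus, and subtract just the modes our routine corrects. Then I will add trial amplitudes, run the spots through our fitter, and keep the value at each depth whose wx − wy curve best overlays the coverslip one.

On the day, I will measure depth, correct the mirror and load that value. Before committing to five planes, I want to see the elongation switch axes through focus and z follow stage steps, allowing for focal shift. Hollow, continuous axons would be reassuring, though they would not prove the diameters accurate.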